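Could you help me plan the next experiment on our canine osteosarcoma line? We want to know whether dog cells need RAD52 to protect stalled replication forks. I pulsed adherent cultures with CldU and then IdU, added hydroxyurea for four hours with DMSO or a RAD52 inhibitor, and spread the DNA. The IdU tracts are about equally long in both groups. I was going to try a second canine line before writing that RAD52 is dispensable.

First repeat the experiment with an S1 nuclease digestion before spreading. Resection of a reversed fork can remove one nascent strand and spare its labelled partner, which still stains at full length. S1 removes that single-stranded survivor.

1. Set up DMSO and inhibitor in hydroxyurea, each with and without 50 µM mirin to inhibit MRE11. Include unstalled cultures, and plate everything in pairs.
2. Permeabilise the attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
4. Give one dish 20 U/mL S1 and its partner buffer alone for 30 minutes at 37°C.
5. Wash, scrape, pellet and spread.

Compare IdU lengths in dual-labelled fibres with digested DMSO controls. S1-dependent shortening that mirin prevents supports degradation. Since S1 also cuts gaps, confirm nascent-strand exposure by non-denaturing IdU staining. The RAD52 evidence is thin, so establish the effect in your dog cells.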